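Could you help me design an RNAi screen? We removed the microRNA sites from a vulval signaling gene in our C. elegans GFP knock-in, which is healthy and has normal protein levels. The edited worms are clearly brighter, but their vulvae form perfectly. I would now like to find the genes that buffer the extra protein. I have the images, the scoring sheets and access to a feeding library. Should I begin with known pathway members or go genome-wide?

First establish that there is buffering to find. GFP may weaken your protein enough that the excess is harmless, even though the parent's health and protein levels are normal.

Inject untagged worms to make the identical deletion, since the adjacent tag cannot practically be crossed away. Grade vulval defects in both mutants and both parents, and confirm similar mRNA changes by RT-qPCR. Use GFP for expression and untagged worms for phenotype. If only the untagged mutant is abnormal, your screen would be chasing a tag effect. If it is also normal, screen in that line.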